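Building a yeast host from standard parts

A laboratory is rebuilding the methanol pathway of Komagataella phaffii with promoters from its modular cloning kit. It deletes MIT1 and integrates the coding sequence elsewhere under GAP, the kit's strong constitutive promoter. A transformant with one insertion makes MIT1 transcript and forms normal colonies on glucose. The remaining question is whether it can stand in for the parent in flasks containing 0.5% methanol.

A replacement promoter must be judged against the level that the native gene reaches when induced. Methanol drives native MIT1 sharply upward, while expression from GAP may decline. One insertion therefore tends to give weak AOX1 and DAS expression and slow growth. The equivalent MPP1 construct in Candida boidinii supports no methanol growth.

The proper test is a copy-number series. Strains with one, two and perhaps three confirmed insertions are compared with a native-promoter complement. MIT1, AOX1, DAS and FLD1 transcripts are measured on glucose and after each of the first four hours on methanol, normalized to ACT1, and expressed relative to the glucose-grown complement. Growth and supernatant formaldehyde are then followed for several days. Formaldehyde that persists suggests an imbalance between its production and consumption.

The preferred strain has the fewest insertions that reproduce control growth and clearance. Two is a reasonable expectation, although it rests on few strains and needs local confirmation. Restored growth does not bring back the normal expression peak near 0.1% methanol, so applications that depend on this regulation should retain the native promoter.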